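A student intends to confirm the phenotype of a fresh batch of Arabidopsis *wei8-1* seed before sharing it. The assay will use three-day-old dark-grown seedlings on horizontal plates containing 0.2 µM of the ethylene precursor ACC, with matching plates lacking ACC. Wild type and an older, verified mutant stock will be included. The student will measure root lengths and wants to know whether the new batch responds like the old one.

The right assay follows from what makes the two genotypes differ. On unsupplemented horizontal plates, in darkness or light alone, *wei8-1* roots are about as long as wild-type roots. Someone seeking a weak auxin defect under those conditions can miss it, and would do better with vertical 1% agar plates, three dark days and four light days.

Here, however, the medium contains ACC. Seedlings convert it to ethylene, which inhibits root elongation partly by stimulating auxin production. That response depends on TAA1, the enzyme affected in *wei8-1*. Wild-type roots therefore shorten markedly, while mutant roots shorten less. The difference is already visible on horizontal plates after three dark days, so the planned measurement answers the question.

1. Pour plates with and without 0.2 µM ACC from one batch of medium, so that the supplement is the only difference.
2. Sow all three seed stocks on both kinds of plate, with about 20–30 seeds per stock, and prepare replicate plates.
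3. Stratify for three days at 4 °C and give two hours of light to promote even germination.
4. Wrap the plates and incubate them flat in darkness for three days at 22 °C.
5. Lay the seedlings out, photograph them with a scale, and measure each root from its junction with the hypocotyl to its tip.
6. For each stock, divide mean root length with ACC by mean root length without it. A ratio nearer one means a weaker response, and the division allows for differences in baseline growth.
7. Compare the ratios across replicates, first confirming that the verified mutant has a higher ratio than wild type.

Similar root lengths on the plates without ACC are expected and are no cause for concern. Keep the horizontal assay as designed, and accept the new batch as showing the mutant phenotype if its ratio matches the verified stock and clearly exceeds that of wild type.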